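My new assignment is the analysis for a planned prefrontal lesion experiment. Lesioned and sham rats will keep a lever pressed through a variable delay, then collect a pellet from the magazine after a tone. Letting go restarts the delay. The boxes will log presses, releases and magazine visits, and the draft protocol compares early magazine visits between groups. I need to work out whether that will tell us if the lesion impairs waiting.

A quick report of "no impairment" could be wrong if lesioned rats repeatedly release and press again without approaching the magazine. I know of a parallel in nose-port holding. When withdrawal merely pauses the timer, rats heavily exposed to ethanol prenatally leave and return more than controls, especially at long holds, without clearly making more premature entries.

We have a lesion, a lever and a reset that makes letting go costly, so I cannot assume releases will be the better measure. I need to test that.

Leaving out correction trials, I will count each pre-tone release followed by another press with no magazine visit between. I will express these and early visits per trial, under one outlier rule, and directly compare their standardized lesion effects, allowing for littermates. Only a clear advantage would justify claiming greater sensitivity.

A slipping paw could look just like an aborted response, so my name for the events will be hold breaks. I am adding them to the protocol as a second main outcome.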